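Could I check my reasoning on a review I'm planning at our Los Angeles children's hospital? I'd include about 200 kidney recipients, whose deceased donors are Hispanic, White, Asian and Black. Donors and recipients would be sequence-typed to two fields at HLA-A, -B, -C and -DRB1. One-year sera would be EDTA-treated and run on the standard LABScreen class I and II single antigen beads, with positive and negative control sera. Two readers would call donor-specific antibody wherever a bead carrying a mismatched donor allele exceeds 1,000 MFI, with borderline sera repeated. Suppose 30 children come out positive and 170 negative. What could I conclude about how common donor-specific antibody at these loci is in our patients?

I'll follow an antibody from the child to the tally. It has to be circulating at one year, so anything transient or absorbed by the graft is missed, which is acceptable if I call this serum prevalence at one year. In the tube, complement could mask strong antibodies, but EDTA largely deals with that. Next the antibody needs a bead to bind, and that bead only counts if it carries the donor's mismatched allele.

That last step worries me. The standard panels hold roughly a hundred beads per class, while sequencing will return whatever alleles the donors have. Variants such as B*35:12, B*39:05 and DRB1*04:07 in Hispanic donors, or A*02:07 in Asian donors, are the sort that standard panels omit. Antibody against one of these may light up a related bead through shared epitopes, but the exact-allele rule discards that signal. Antibody against an unrepresented epitope gives no signal at all. Controls, second readers and repeats would all agree on the same false negative.

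Would this be common enough to matter? With up to eight mismatches per pair and this donor mix, I'd roughly expect a third or more of pairs to have at least one uncovered allele. Most of those children will have no antibody, and some who do will be caught through another mismatch. Still, just ten missed children would move 15% to 20%, and the losses would probably fall unevenly by donor ancestry.

So I could conclude that 15% (95% interval about 11 to 21%) have detectable reactivity to donor alleles represented on the panel. That probably underestimates donor-specific antibody at these loci, and the 170 aren't all established negatives. I'd check every mismatch against the lot's bead list, report fully covered pairs separately, and mark incompletely covered negatives as indeterminate. I'd then resolve those with supplemental beads, prespecified epitope-matched surrogate beads or donor-cell crossmatching before quoting an overall prevalence.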